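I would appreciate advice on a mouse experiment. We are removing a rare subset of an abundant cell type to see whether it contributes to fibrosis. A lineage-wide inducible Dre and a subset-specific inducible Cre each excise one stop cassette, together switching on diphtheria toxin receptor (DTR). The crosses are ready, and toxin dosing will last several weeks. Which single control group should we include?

Choose littermates with the lineage-wide Dre and the DTR allele, and match tamoxifen, toxin and injury exactly. Dre leaves the entire lineage protected by one possibly leaky stop, so prolonged toxin may cause fibrosis without Cre. The tempting Cre-plus-DTR control misses that damage, making ablation seem less helpful or even harmful. Controls denied tamoxifen or toxin miss it too. Evidence for this is sparse, so check induced, otherwise uninjured Dre-plus-DTR mice with and without toxin. Report that the Cre driver's own effects remain uncontrolled.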